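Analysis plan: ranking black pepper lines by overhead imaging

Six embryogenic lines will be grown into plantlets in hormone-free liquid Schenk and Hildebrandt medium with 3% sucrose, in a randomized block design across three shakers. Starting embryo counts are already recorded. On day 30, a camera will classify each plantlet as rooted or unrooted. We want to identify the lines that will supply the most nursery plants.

A ranking by rooted percentage would overstate supply, because sucrose produces weak taproots that still count as roots, and about half those plantlets may die in soil. We will therefore convert embryos with 30 g/L glucose replacing all sucrose, which should give thick taproots and nearly complete survival after direct potting. Since support covers few varieties, each line will also have sucrose controls, with at least three flasks per sugar. Images will be scored for taproot thickness, branching and glassiness. Within each sugar, lines will be ranked by conversion fraction multiplied by hardening survival.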